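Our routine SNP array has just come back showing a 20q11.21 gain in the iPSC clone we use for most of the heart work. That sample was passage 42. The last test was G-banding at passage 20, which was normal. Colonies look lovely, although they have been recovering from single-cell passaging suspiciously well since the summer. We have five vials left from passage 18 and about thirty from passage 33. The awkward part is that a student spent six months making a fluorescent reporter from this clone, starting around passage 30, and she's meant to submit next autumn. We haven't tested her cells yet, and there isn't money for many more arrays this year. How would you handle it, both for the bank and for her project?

I'd rebuild the bank from passage 18 and test her reporter now. This gain increases BCL2L1 dosage and survival after dissociation, which fits the easy passaging. G-banding usually misses it, so even passage 18 needs checking.

1. Use copy number qPCR or ddPCR for BCL2L1, which is much cheaper than arrays. Take passage 42 as the positive control and known normal DNA as the calibrator.
2. Test passages 18 and 33, her current cells, earliest freezes and sibling clones. Low-level mosaicism can escape detection, so retest negatives after about five passages.
3. If passage 18 is clean, expand one vial minimally into a new bank. Quarantine passage 33 meanwhile, and save your arrays for the new bank and her final reporter. If it is positive, get earlier stock or another clone.

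If her reporter is clean, she carries on. If it is mosaic, subclone and screen, expecting variant cells to clone better. If it is uniformly positive with no clean sibling, retarget clean cells now, which should be quicker with her validated reagents.

Her thesis should survive even that. The reporter construction and validation remain useful with the gain disclosed, but it can alter differentiation, so she should repeat the key biological experiments in clean cells. Agree that plan with her committee early, and screen every five to ten passages from now on.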